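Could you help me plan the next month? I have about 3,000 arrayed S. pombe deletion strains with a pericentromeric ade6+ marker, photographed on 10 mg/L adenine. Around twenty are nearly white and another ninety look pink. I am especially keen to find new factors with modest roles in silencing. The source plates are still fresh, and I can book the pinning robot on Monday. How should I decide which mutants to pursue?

Use Monday's booking to pin the whole library, red strains included, onto PMG with no adenine but all other required supplements. Your photographs should identify severe defects about as well as these plates will. For the modest defects you want, however, expect moderate growers to be several times richer in known silencing genes than pink strains. Deletions may change pigment for unrelated reasons, although that explanation is untested.

Make four replicates, with wild type, clr4Δ and sir2Δ controls, plus an adenine-containing copy to flag poor health. Allow about five days at 32°C, reading when sir2Δ clearly outgrows wild type.

Sort colony sizes into strong, intermediate, barely above wild type and wild type. Pursue everything in the first two groups, whatever its colour, and save no slots for your remaining pinks. Support for this boundary is thin, so check that it captures known mild mutants, and lower it if known genes continue below it.

Finally, verify the deletions by PCR and look for at least doubled native centromeric transcripts by RT-qPCR.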